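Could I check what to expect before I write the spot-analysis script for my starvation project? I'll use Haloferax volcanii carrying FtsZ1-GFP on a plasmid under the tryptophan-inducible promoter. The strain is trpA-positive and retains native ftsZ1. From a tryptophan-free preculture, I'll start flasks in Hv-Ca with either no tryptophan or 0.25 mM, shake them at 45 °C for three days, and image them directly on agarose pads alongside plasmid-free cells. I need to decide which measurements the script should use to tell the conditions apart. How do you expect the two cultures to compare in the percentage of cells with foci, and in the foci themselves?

The obvious expectation is dark cells without tryptophan and foci with it, but that requires the uninduced promoter to stay effectively silent for three days. Hv-Ca supplies essentially no tryptophan, because acid hydrolysis of casein destroys it. Your strain makes its own, however, and low basal expression from a plasmid can add up once growth stops diluting a stable fluorescent protein. I would not assume that the uninduced cells are unlabelled.

Meanwhile, the added tryptophan is food as well as inducer. This promoter normally drives tryptophanase, so the cells can degrade the very signal you supply. Induction may well fade before day three, narrowing the difference between the flasks, although fusion protein made earlier can persist.

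What then decides whether a cell has a focus? Native FtsZ1 is present in both cultures, so the fusion can join structures that would form anyway. Even a little GFP concentrated in one place can be detected against a dim cytoplasm. Extra fusion should mostly add signal to those structures. It could also promote aggregation, but at this modest induction I would sooner expect enlarged spots than a new population of positive cells. Autofluorescence in old cultures could mimic faint foci, and your plasmid-free cells will reveal that.

So I expect foci in both cultures, probably in broadly similar percentages of cells, with those in the induced culture brighter and perhaps larger. I am moderately confident about the brightness and less so about how closely the percentages will match. Make background-subtracted integrated intensity per focus the main measurement, with spot width, whole-cell fluorescence and percentage positive as secondary outputs. Use identical, unsaturated exposures, and set the detection threshold from the plasmid-free cells, since one tuned to induced cells could turn a brightness difference into a false difference in frequency.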